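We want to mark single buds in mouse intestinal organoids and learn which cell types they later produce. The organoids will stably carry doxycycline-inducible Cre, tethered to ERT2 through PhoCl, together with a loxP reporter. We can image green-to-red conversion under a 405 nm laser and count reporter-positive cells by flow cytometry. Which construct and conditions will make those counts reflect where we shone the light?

A cell is counted only if active Cre reaches its nucleus. That happens either when light frees Cre from every anchor or when intact fusion leaks in.

Suppose each PhoCl separates independently with probability p. With PhoCl and ERT2 on both ends, the freed fraction is p². If p were one quarter, only one sixteenth would be freed. Red fluorescence requires no such pair of events, so cells can photoconvert without recombining.

One cleavage site raises the freed fraction to p, but one ERT2 retains Cre poorly. Both anchors therefore belong behind the same site, giving Cre-PhoCl-ERT2-linker-ERT2. The squared model is unproven, and N-terminal truncation of Cre may also contribute to failure, so the design should address both.

1. Use full-length Cre with a free N-terminus, and join the ERT2 domains with about seven glycine and serine residues.
2. Leak grows with the amount of fusion present, so sort low and high expressers by induced green fluorescence. Add the reporter afterwards, so that this induction cannot switch it.
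3. Keep expression low and brief. Titrate a 24-hour doxycycline pulse, starting near 50 nM, then wash it out.
4. The protein is gone in about a day, so illuminate promptly. Begin with three 30-second pulses of 405 nm light at 0.5 mW/mm², four hours apart. Image conversion immediately to adjust exposure, since the red fades within minutes.
5. Early counts understate leak, so wait five to six days. Measure switched fractions in untreated (U), light-only, doxycycline-only (D) and doubly treated (B) cultures.
6. Subtracting baseline leaves B − U for release plus leak, and D − U for leak alone. Choose the highest (B − U)/(D − U) that still marks enough cells.

Expect some background, and retune for each reporter and tissue. If nothing switches, test the reporter with constitutive Cre.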